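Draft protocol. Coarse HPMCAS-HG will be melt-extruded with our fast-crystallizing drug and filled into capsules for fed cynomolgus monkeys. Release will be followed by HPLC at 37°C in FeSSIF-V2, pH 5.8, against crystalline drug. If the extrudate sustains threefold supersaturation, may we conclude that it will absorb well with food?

Comments. Unlike materials are being compared at one conventional value, which favours whichever is nearer its optimum. Cool-adapted fat cells, for instance, show extra respiratory capacity at 31°C that can vanish at 37°C.

Here pH 5.8 may flatter the polymer, since fed monkey intestines reportedly span about 5–6. Dispersions in the finer HF grade can release well at 5.8 yet poorly at 5.0–5.5, probably crystallizing while undissolved. I suspect the same of your extrudate, so check first.

1. Test both materials at pH 5.0, 5.5, 5.8 and 6.0 for five hours.
2. Divide each concentration by crystalline solubility in that medium.
3. Examine the residues by X-ray diffraction.
4. Treat ratios near or below 1 at pH 5.0–5.5, with crystals in the extrudate, as a warning of lower, much later exposure.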